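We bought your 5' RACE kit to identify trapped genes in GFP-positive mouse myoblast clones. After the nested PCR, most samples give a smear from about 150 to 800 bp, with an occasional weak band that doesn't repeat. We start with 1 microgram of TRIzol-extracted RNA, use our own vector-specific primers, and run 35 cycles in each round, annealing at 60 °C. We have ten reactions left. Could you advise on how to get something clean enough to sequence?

The likeliest cause is overamplification with nonspecific priming, which you can tackle using your existing cDNA, saving those ten reactions.

Try two bright clones and untrapped cells, if you have their cDNA. Use primers with melting temperatures near 70 °C, ideally about 50 to 180 bases into GFP if your cDNA covers that, and a hot-start polymerase. Anneal for five cycles at 72 °C, five at 70 °C and 20 to 25 at 68 °C. Dilute 1:100, then run just 15 to 20 nested cycles. Include water and adapter-primer-only controls to reveal contamination and background.

If smearing persists, check for sharp ribosomal bands before making more cDNA, and re-extract if degraded. Prime new cDNA 200 to 300 bases into GFP, since cryptic splicing could remove sites in any upstream IRES or long linker. Gel-purify and clone reproducible products, accepting exons joined at the acceptor or just after another AG in the cassette. Splinkerette PCR can map any stubborn clones.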